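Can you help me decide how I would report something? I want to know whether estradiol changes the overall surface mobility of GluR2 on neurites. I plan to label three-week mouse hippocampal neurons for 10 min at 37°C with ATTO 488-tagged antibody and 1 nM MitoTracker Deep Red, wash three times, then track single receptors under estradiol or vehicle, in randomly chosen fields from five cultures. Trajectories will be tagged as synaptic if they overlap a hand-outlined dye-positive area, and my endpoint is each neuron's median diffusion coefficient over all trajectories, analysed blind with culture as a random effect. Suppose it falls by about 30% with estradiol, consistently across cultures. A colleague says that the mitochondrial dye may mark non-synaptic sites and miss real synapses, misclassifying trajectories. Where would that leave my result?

The readout responds to the movement of ATTO 488 spots, while MitoTracker only supplies a label attached to each trajectory afterwards. The colleague has a fair point, since mitochondria also occupy shafts and are absent from many synapses. However, the endpoint pools all trajectories, and fields are chosen randomly. Every synaptic tag could be wrong without changing any neuron's median. If estradiol did nothing, misclassification could not generate a 30% fall. The dye itself is also unlikely to do so, being used briefly at 1 nM in both groups and emitting far from ATTO 488.

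Something else that can give a slow spot is an internalised receptor still carrying its antibody. If estradiol increased endocytosis, the median could fall without any surface receptor slowing. This would require an appreciable treatment-dependent shift in the tracked population, which is less likely with brief labelling and prompt imaging, but grows with time at 37°C. An acid strip or an impermeant quencher at the end of imaging would measure that contribution. Antibody cross-linking could lower absolute mobility, but applies to both groups and would not by itself create the difference.

The result therefore stands, and can be reported as an approximately 30% reduction in the per-neuron median diffusion coefficient of surface-labelled GluR2 on neurites, with its confidence interval and the time between labelling and imaging. The colleague's objection limits only claims about synaptic versus extrasynaptic receptors. Any such breakdown should be described as inside or outside MitoTracker-positive regions, unless validated with a marker such as Homer1 or PSD-95.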